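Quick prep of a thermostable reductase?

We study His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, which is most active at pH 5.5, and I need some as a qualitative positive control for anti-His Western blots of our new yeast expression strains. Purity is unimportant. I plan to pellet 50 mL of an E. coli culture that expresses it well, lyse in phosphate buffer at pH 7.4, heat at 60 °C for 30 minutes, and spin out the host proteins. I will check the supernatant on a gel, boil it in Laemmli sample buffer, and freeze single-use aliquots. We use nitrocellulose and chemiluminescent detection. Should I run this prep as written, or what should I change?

The control has to supply a polypeptide of the expected size with an intact His tag. Catalytic activity is irrelevant after boiling in SDS, so the pH 5.5 optimum matters only if pH 7.4 causes the protein to be lost during preparation. An activity optimum is not a solubility limit, and the cytoplasm of Sulfolobus is much closer to neutral than its acidic habitat. Phosphate also holds its pH well on warming.

The heat step could remove the target along with the host proteins. However, S. acidocaldarius grows at around 75 to 80 °C, so 60 °C is mild for its enzymes. Some material might be trapped in the precipitate or already lie in inclusion bodies, but 50 mL of a well-expressing culture provides vastly more than the nanograms needed for chemiluminescence. The planned gel will reveal any serious loss.

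Proteolysis could clip the tag while leaving a nearly full-length band. Heating inactivates many host proteases, though, and boiling in sample buffer followed by freezing in single-use aliquots leaves little further opportunity. Extensive clipping is unlikely, and would be evident on the first blot rather than giving false reassurance. Surviving E. coli proteins are similarly harmless, since the abundant tagged band can be identified by size.

The control and the yeast samples differ in host, extraction and heat history, but both reach the nitrocellulose denatured and are probed for the same epitope. A positive band therefore shows that transfer, antibody and detection worked. It does not measure yeast extraction efficiency, which is not its purpose. Any flavin cofactor is released on denaturation and should not interfere with detection.

Run the prep as written. It is very likely to give an ample supply of a reliable qualitative anti-His positive control, and no change of buffer or further purification is needed.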